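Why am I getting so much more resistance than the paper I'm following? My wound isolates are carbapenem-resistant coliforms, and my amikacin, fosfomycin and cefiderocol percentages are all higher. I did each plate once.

It may well be real. Collections rich in NDM producers often have raised cefiderocol MICs and carry methylases that block amikacin, so compare your species, carbapenemases and test method with the paper's. Assuming you used discs, also check these:

- A heavy inoculum or deep agar shrinks all zones. Use 0.5 McFarland on 4 mm Mueller-Hinton.
- EUCAST and CLSI breakpoints differ, especially for cefiderocol, so match the paper's version.
- Fosfomycin disc criteria apply only to E. coli and need glucose-6-phosphate in the disc. EUCAST ignores isolated inner colonies, whereas CLSI counts them.
- Cefiderocol discs can overcall resistance in NDM and other metallo-β-lactamase producers, even beyond the borderline range. Confirm resistant or uncertain zones by iron-depleted broth microdilution, or label that percentage provisional.

Repeat from pure cultures alongside E. coli ATCC 25922. Small control zones point to technique, discs or agar. If the control passes and results hold, confirm other borderline isolates by MIC and report confidence intervals, since small collections vary widely.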